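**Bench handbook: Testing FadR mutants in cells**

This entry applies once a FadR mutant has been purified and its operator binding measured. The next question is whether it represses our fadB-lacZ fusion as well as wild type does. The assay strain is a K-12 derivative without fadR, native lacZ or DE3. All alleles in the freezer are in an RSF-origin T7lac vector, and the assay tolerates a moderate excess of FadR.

1. Transform the freezer plasmid unchanged. It can give adjustable, above-native expression without T7 polymerase, so routine subcloning may waste a week.
2. Test 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, because very little inducer may suffice.
3. Immunoblot at OD600 0.6 against total protein, because the approach is not proven for every regulator.
4. Assay at doses giving equal FadR, each with an empty-vector control, so that neither abundance nor IPTG explains a difference.
5. Reclone if FadR is absent or uninducible, since dosing cannot then help.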